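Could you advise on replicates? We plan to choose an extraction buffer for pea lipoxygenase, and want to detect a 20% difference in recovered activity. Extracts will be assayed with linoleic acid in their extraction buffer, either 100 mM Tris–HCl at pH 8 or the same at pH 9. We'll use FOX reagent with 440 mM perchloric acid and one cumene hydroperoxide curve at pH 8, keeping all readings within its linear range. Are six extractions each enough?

Saturation is the usual concern with active extracts, but you have already arranged to stay in the linear range.

Before counting replicates, notice that your two groups will reach the detector in different solutions. If a solution changes the detector's sensitivity, every member of that group shifts together. Replication reduces scatter, so it just makes you more confident of the shifted value.

Here the shift could dwarf your 20% target. Cumene hydroperoxide gives roughly two-thirds more signal in Tris at pH 9 than at pH 8, and if your product does likewise, identical activities would produce a convincing win for pH 9. The enzyme's own rate also depends on pH, so even an accurate difference wouldn't isolate recovery.

Excess acid does not make the FOX assay indifferent to sample buffer and pH, although the cause is unsettled. Prepare standards and a blank at both pH values, from the same 100 mM buffer batches as the reactions. Subtract no-enzyme controls, divide by the matching slope, and check that a known amount of linoleic hydroperoxide gives the same answer in both. To isolate recovery, exchange portions of both extracts into one assay buffer and calibrate in that. Then use the scatter among a few correctly converted pilot extractions to decide whether six are enough.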